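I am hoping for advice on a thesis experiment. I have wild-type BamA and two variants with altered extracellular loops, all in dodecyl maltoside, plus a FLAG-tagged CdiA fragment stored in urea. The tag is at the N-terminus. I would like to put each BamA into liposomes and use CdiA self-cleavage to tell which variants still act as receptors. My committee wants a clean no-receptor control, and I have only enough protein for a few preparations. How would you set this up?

Most people would reach for E. coli polar extract, since BamA folds barrels in it and spontaneous insertion should be low. You would probably get blank lanes even with wild type. CdiA apparently inserts itself after docking, without BamA's gating action, so a good folding lipid can still block it.

Spend your protein on DMPC instead. Shorter saturated PCs, C10 and C12, work less well, and you should expect nothing from C16, C18 or unsaturated PC.

Reconstitute each BamA at about 600 lipids per protein, and take a protein-free batch through the same procedure. Add freshly diluted CdiA at 1 µM to about 2.5 µM BamA, hold at 25 °C, and sample for four hours. Quantify cleaved/(cleaved + uncleaved) on a FLAG blot.

Tell your committee to expect around 10% cleavage in empty vesicles and upwards of 70% with wild type, which leaves ample room to rank the variants. These expectations rest on a single fragment lacking the YP domain, so confirm that gap with yours before committing the variants.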